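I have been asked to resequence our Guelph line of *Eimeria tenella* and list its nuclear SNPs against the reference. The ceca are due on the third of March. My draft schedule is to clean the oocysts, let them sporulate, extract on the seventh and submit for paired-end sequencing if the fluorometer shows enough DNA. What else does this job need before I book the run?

A rushed SNP list could make our line look almost identical to the reference simply because most sites had too few reads to call. The fluorometer would not warn me, since it measures DNA from any source. Fresh cecal oocysts can give a full tube and few parasite reads, and extracting on the seventh could sacrifice about nine-tenths of the depth available at five weeks.

So the date is what I must change. I will keep the cleaned oocysts shaking in 2% w/v potassium dichromate at 21 °C for about 35 days, then rinse them, bead-beat them and extract. Day 16 is my fallback, at around two-thirds of the depth.

I am tempted to say that chicken and bacterial DNA rots away meanwhile, but that is only a candidate explanation. Older oocysts might just crack more easily. Nor can I count on bleach or harder beating to replace the wait.

Even aged material may give mostly unmapped reads. I will extract on the seventh of April and book a generous run.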